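An enzymologist naturally assumes that giving an inhibitor extra time with its target can only help. Yet an hour with crude cell membranes can erase the effect of the drug lomitapide, possibly because other enzymes in them destroy it.

A physiologist trusts ice just as readily. But mouse blood chilled for two hours can lose most of its plasma arginine, probably because an enzyme keeps turning it into ornithine. In both tubes, the contents change before anyone measures them.

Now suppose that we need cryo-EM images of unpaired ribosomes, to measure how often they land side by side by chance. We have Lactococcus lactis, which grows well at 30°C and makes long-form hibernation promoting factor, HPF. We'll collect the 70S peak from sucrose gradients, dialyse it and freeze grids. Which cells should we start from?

We sort the material at one moment and look at it later, and components left together can go on reacting in between. Our dialysis corresponds to the wait with the membranes or on ice, although here things join together. Long HPF is itself a dimer, so a ribosome carrying it probably sediments at 70S and later catches a vacant ribosome with the spare binding domain. We would count real partners as coincidences and overestimate chance contact.

So you can't simply pick young cells. Even from exponential cultures, this dialysed 70S fraction can be rich in true 100S dimers. And while speed helps with the drug and the blood, nobody knows at which step these dimers arise. Start from a strain lacking HPF or its C-terminal dimerisation domain, screen it after dialysis, and check that neighbours show no reproducible contact between their 30S subunits.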